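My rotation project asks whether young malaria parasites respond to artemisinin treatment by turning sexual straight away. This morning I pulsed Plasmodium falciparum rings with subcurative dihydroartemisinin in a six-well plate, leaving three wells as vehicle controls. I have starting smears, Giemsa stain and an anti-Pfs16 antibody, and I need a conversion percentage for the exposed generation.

Suppose parasitaemia is P and a fraction c develops sexually. With multiplication blocked and little death, gametocytaemia G approaches cP. Hence percentage conversion is 100 × G/P.

Add N-acetylglucosamine after today's washout. Measure P per well tomorrow, before schizonts burst. Four days after treatment, obtain G from Giemsa smears, accepting only unmistakable gametocyte shapes.

Pfs16 staining instead measures c + x, where x represents expression without development. Limited evidence suggests that pulsing rings can raise x alone. Claim induction only if your smears or an independent reporter also show an increase.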